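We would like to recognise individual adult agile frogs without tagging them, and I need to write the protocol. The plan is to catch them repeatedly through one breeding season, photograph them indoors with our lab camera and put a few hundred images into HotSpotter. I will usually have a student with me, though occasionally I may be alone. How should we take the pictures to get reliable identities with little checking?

Photograph each frog while your student holds it underwater. The right individual then heads the results nearly every time. Simply holding it on the bench leaves about 5–20% of true matches further down, and letting it paddle about leaves around a fifth there, so both demand more checking.

Here is the routine I would write down.

1. Choose a dish with a completely plain bottom and add just enough clean water to cover a frog.
2. Have the student hold the animal's ankles, with its back towards the ceiling, and lower it in for a moment.
3. Have them gently draw the hind legs backwards. Practise until the pose is the same for every frog, as that is what lets leg markings be compared.
4. Take the photograph and lift the frog out. You could rinse it beforehand, keep fingers away from the markings, block direct light and aim squarely at the back with the flash off, though these details can be adapted.
5. Get the files ready for matching. One serviceable approach is to set exposure by skin tone, rotate them to face alike and include both body and legs in the selection.

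Next, find out how much checking you can skip. Take recaptures whose identities you have verified, and run them against a few hundred images that include exactly one true match for each. Calculate 100 × (true matches ranked worse than k) / (true pairs queried), with k set to 1, 10 and 20. That gives the percentage you would overlook by stopping after k candidates. Choose the shortest review whose losses you can accept.

On days alone, photograph the frogs loose in the water and go through at least ten candidates, which recovers more than 90% of true matches. Whenever the student is there, use the submerged ankle hold.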